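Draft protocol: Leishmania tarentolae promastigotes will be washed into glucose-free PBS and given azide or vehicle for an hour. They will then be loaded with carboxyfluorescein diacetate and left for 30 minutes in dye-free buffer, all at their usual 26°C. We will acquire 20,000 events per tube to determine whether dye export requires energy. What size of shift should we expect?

Comments: The draft measures the stopping of a process under conditions selected for something else, namely growth. Where little happens during the measurement, stopping it changes little, however essential the thing removed.

In this case, control cells must shed enough dye to look dimmer than poisoned ones. Expect a possibly slight shift, which could be misread as passive leakage. In Trypanosoma cruzi epimastigotes, azide puts very few extra cells in the retaining gate at 27°C, but about a third at 37°C, probably because warmth speeds export in the controls. That needn't carry over to Leishmania, and heat tolerance may differ, so pilot whether the growth temperature is the best one for this assay.

1. Split one culture between 26°C and 37°C arms, each with its own control.
2. Pretreat for 60 minutes, starting from 40 mM azide, and keep all cells in glucose-free PBS throughout.
3. Load and chase for 30 minutes each at the assigned temperature, icing an aliquot between them to reveal differences in loading.
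4. Confirm viability at 37°C, then compare the shifts, gating at each control's 95th percentile.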